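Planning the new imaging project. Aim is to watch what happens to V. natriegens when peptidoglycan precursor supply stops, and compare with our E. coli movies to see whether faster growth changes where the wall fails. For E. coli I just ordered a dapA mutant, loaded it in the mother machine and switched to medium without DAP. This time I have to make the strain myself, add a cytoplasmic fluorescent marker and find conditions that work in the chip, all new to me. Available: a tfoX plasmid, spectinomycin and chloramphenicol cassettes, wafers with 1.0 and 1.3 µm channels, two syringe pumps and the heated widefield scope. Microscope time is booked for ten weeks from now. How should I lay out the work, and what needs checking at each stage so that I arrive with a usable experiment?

Plan on switching off an inducible dapA. Added DAP may not rescue a V. natriegens deletion, possibly because of poor uptake, so your E. coli design is risky here. Build the strain and develop chip conditions in parallel, using the parent for the latter.

- In weeks 1 to 3, insert tightly regulated dapA and a constitutive, fast-maturing fluorescent protein at dns by tfoX transformation, using chloramphenicol and 3 kb arms. Use different inducers for dapA and tfoX. Meanwhile, try both channel widths, choosing whichever holds single files with steady growth.
- In weeks 4 and 5, replace native dapA with the spectinomycin cassette, inducing throughout, and cure the plasmid. Confirm gene loss, brightness, normal induced growth and lysis without inducer. If growth persists, suspect leaky expression or a paralogue. If 0.3 to 1 mM DAP fully restores uninduced growth, you can use DAP withdrawal after all.
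- In weeks 6 and 7, run the mutant in BSA-passivated chips. Time the two-pump switch with dye, and check that illumination doesn't slow growth at 30 to 60 second intervals.
- In weeks 8 and 9, rehearse through to analysis, including a control switch that retains inducer. Keep week 10 spare, and arrange short pilot slots on the scope now.

Match temperature, osmolarity and depletion method between species, even if that means new E. coli movies, because salt affects lysis and DapA takes generations to dilute out. Include slower-growing V. natriegens in poorer medium to separate growth rate from species differences. Freeze each strain immediately, since refrigerated plates die quickly.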